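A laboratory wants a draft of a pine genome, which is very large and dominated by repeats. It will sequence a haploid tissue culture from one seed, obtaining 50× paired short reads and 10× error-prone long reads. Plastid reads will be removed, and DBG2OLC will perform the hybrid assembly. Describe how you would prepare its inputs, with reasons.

Model answer: Heterozygosity cannot complicate this assembly, since the tissue is haploid.

The important choice is which sequences will act as tags for recognising related reads. Any tagging scheme suffers when one tag labels many unrelated things, or when tags are too slight or faulty to recognise. DBG2OLC tags long reads with short-read contigs, and in pine many of these will be collapsed repeats, probably creating false overlaps. Using them all may shorten and fragment the draft, though the effect in pine is unproven.

I would build unscaffolded contigs and chart depth against length, taking the single-copy band from where the long contigs concentrate. I would keep contigs exceeding about 300 bp, at half to 1.5 times the central depth, adjusting from the chart. Even discarding most contigs and about 40% of their bases can leave the final assembly larger and better connected. I would supply the retained set with long reads of at least 1 kb, and check N50 and total length against an unfiltered control.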